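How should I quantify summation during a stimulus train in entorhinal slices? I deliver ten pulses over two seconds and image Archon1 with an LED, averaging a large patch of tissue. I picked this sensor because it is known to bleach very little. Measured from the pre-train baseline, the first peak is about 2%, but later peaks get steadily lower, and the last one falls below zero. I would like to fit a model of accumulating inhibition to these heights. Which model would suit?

Your Archon1 is LED-lit and averaged over tissue, so its photostability in laser-lit cells does not apply. Such recordings can be dim and fade several percent within seconds, enough to create your whole trend. Evidence on the size is limited, so measure it before modeling.

Record unstimulated sweeps in each field with identical illumination and duration. Calculate (F_stimulated − F_unstimulated) / F_rest, and check that this correction flattens an independent unstimulated sweep. Then remeasure the peaks. Fit inhibition only if the remaining decline exceeds the residual in that check.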